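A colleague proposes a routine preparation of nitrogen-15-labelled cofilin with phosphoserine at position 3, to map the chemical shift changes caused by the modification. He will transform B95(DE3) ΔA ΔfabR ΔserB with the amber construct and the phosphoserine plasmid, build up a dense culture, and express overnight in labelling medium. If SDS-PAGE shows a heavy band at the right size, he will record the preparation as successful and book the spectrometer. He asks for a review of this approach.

In a host without release factor 1, the amount of full-length protein does not tell you how much carries phosphoserine. High-density labelling in this particular strain gives a good yield of a one-site reporter while leaving as much as about 90% of it unphosphorylated. His heavy band would look much the same after success or failure, and he could end up mapping a protein without the modification.

The cause could be near-cognate tRNAs putting ordinary amino acids at the amber codon, or phosphatases acting after correct insertion. He need not resolve that to proceed. The change that matters most is to express at low density and 37°C with an early harvest, which brings phosphorylation to roughly 80–90% or above. A good result from rich autoinduction medium would not justify his plan, because that medium gives high phosphorylation in the very strain where dense labelling fails.

He should start about 10 transformant colonies in 25 mL of ZY non-inducing medium with selective antibiotics, shaking overnight at 37°C. He should then seed 100 mL of a complete labelled medium such as Celtone with 1 mL of starter, using a 500 mL baffled flask at 37°C and 200 rpm. Induction is with 0.11 mM IPTG once the OD600 reaches about 0.8, and harvest follows about 4 hours later.

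Because cofilin is a new target, a small unlabelled run in the same medium should precede the labelled one, with the purified protein compared against unphosphorylated cofilin on a Phos-tag gel. Substantial unshifted material calls for an intact mass. An 80 Da deficit points to serine and an earlier harvest, whereas a residue such as glutamine shows misreading and a need for other growth conditions or another host.

The expected result is that nearly all the cofilin is retarded on the gel. On seeing that, he should repeat the low-density culture with label and book the spectrometer.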